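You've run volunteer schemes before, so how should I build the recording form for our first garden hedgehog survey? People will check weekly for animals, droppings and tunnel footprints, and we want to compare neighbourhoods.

Build it so that people report every check, including weeks when they find nothing, because comparing neighbourhoods depends on knowing effort. I'd use two short parts:

- A one-off registration records garden ID, location, size, fence gaps, dogs and whether food is put out.
- A weekly form records garden ID, date, minutes spent watching after dark and nights the tunnel was set. Animals, droppings and footprints each get a required choice of "found", "not found" or "didn't check", plus a photo upload for verification.

Have a verifier grade each find as confirmed (a clear photo of prints or a hedgehog in that garden) or uncertain (smudges, glimpses, most droppings). Misidentifications can inflate occupancy, and with enough confirmations you can estimate true and false detection rates for each sign.

Have everyone use the same bait and survey the same six to eight weeks between May and September. Recruit people who never see hedgehogs too, or enthusiasts will inflate your figures. Pilot it with five households, offering a matching paper version and a life-size footprint guide.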